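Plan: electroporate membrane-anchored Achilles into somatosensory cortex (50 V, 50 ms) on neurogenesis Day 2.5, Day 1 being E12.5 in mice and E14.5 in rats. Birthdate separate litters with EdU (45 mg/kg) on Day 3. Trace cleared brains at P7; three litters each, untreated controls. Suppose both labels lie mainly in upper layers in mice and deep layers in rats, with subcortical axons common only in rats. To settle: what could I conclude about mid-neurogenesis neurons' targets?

I could conclude that, at the same interval after neurogenesis begins, rat cortex is still making deep-layer neurons, many with subcortical targets, while mouse cortex has moved on to upper-layer neurons whose axons stay mainly within cortex. That fits a longer period of deep-layer production in rats.

Could the traced cells have a different birthdate from the EdU cells? Electroporation marks progenitors at the ventricle, whose labelled daughters are born over roughly the next day or two as the plasmid dilutes. EdU marks cells in S phase for a few hours. Giving it 12 hours later (E14.5 in mice, E16.5 in rats) therefore samples the early part of the plasmid's window. To mislead me, the plasmid would have to mark a cohort different enough to occupy other layers, yet the two labels agree in each species. EdU also shows the species difference independently of electroporation.

By P7, these neurons have largely settled and descending axons are well extended, so I can assign the projections to neurons born around Day 3.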